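Whenever two processes live off one limited supply, what the first takes is denied to the second.

Consider an electrode that grows a gel around bacteria by oxidizing a small dissolved molecule, which then links polymer chains. With little of that molecule present, you can pass plenty of charge and get almost no gel, probably because the bacteria use up the oxidized form first.

Now consider a permanently active receptor that raises a signal in cultured cells. Overproduce it in a developing fly wing and the signal falls. Its own contribution is blocked there, and it probably takes a partner from the native receptor. In both cases, counting what you put in misleads you about what comes out.

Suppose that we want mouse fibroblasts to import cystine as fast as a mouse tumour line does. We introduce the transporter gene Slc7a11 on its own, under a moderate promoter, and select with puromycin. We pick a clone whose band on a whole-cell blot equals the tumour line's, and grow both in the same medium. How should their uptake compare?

The band, like the charge, records input. To reach the surface, the transporter needs a partner, SLC3A2, which is our limited supply. Other amino acid transporters are the rival consumers, as the bacteria were. In the wing the resident probably loses out, whereas here we are asking about the newcomer. So predict lower uptake in the clone, which we might wrongly blame on fibroblast biology.

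In human cancer lines, added SLC7A11 does tend to deliver less uptake per unit of protein than the native kind, even at moderate expression. Competition is the probable reason, but the evidence is thin, and in mouse fibroblasts we must check. Make several clones, some with bands well above the reference. Measure labelled cystine uptake beside the parent and tumour line, staying in the linear range and confirming specificity with erastin. Then keep the clone whose uptake per cell matches, even if its band looks too heavy.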